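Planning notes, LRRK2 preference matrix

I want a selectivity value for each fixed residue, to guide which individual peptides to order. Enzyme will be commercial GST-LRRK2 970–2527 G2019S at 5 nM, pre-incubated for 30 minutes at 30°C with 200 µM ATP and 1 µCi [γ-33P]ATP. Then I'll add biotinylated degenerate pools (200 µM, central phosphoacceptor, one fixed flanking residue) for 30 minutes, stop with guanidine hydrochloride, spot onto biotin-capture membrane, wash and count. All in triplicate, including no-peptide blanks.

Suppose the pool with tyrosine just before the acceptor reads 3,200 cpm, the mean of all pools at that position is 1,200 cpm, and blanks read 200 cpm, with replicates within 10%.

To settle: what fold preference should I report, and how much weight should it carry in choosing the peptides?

Your counter responds to any 33P left on the membrane, so I would first ask what gets there without peptide phosphorylation. Residual ATP and stuck, autophosphorylated LRRK2 both do, but both are also in your no-peptide blank. They would have to rise about tenfold specifically with the tyrosine pool to explain its excess, which is implausible. Because capture is through biotin, recovery should also depend little on sequence.

The counts don't identify the enzyme, and a co-purifying kinase would be invisible in that blank. Your net signal is roughly 0.1 to 0.2% of the label, or around two turnovers per LRRK2 molecule per minute if most of the reaction is counted. That is reasonable for LRRK2 itself. A 1% contaminant, at only 50 pM, would need a few turnovers per second on a degenerate pool, as well as a preference for this sequence. That is possible, but much less likely than activity from the purified, activated G2019S enzyme. If LRRK2 contributed nothing, the signal would survive a selective inhibitor such as MLi-2, which you can easily include when testing the individual peptides.

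The fixed tyrosine could also act as a second acceptor. However, LRRK2 is principally a serine/threonine kinase, and tyrosine phosphorylation would have to supply about two-thirds of this pool's net signal. That is unlikely, and it would tend to lift tyrosine pools at every position, which your matrix will reveal.

Report a 3.0-fold preference for tyrosine at −1 relative to the position mean, calculated as (3,200 − 200)/(1,200 − 200). It is well beyond your replicate scatter, and substrate consumption is too small to compress it. Give it substantial weight: put tyrosine at −1 in your lead peptides and order a matched alanine version for comparison. The value averages over many sequence contexts, so an individual peptide need not gain exactly threefold.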